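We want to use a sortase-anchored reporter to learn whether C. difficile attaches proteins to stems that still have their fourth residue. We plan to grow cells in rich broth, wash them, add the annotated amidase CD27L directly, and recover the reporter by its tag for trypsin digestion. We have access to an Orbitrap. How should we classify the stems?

You will be sorting closely related molecules, for which size is the tempting guide. But a gain in one place can offset a loss elsewhere, making one species look like another. Nanodiscs, which are belted membrane patches, can appear smaller with two proteins than with one, probably because lipid is displaced, so their peaks invite the wrong labels.

Your offset is exact. A stem that keeps alanine four but loses alanine one adds 372.164 Da, just like an ordinary tripeptide. Trusting the annotation would make you score the fourth residue as absent when it is present.

Stems released from intact cells with CD27L can start at D-Glu, though nobody knows which enzyme is responsible, so that single alanine is most likely C-terminal. List every candidate with and without L-Ala, and classify by fragments. Look for Glu loss leaving y ions shifted by 243.122 Da, together with loss of 89.048 Da for terminal alanine. Accept only ions that the reporter's own residues cannot explain.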